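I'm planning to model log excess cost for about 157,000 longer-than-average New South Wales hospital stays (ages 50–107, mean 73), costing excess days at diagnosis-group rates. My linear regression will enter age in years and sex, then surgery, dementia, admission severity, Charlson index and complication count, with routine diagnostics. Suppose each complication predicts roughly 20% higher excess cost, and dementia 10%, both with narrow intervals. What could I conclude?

You could conclude that, among these longer-than-average stays, each complication is associated with roughly 20% higher geometric mean excess cost, and dementia with 10%, holding the other predictors constant. Two complications imply about 44%. These associations reflect costed extra days, and the dementia figure excludes any cost arising through complications.

Your ages look somewhat skewed, but regression does not require normally distributed predictors. A linear age term would mislead only if cost curved strongly enough with age for dementia or complications to absorb the missed pattern. With 157,000 stays, curvature that strong would be evident in your routine residual plots, and mild curvature would shift the estimates little. Age in years is reasonable.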